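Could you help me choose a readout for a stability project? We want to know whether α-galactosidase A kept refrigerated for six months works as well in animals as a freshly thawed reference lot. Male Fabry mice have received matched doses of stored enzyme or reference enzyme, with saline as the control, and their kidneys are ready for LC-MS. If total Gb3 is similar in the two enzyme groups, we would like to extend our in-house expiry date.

Mono- and di-hydroxylated Gb3 in Fabry mouse kidney hardly respond even to fully active enzyme, so a weakened lot could pass on similar totals. Measure species with zero, one and two extra hydroxyls, normalize to internal standard and protein, and sum each class per mouse. Judge stability on the stored-to-reference ratio of geometric means for non-hydroxylated Gb3, with its confidence interval. Report both hydroxylated classes separately against saline to confirm their resistance, since the supporting evidence is limited. If both lots bring non-hydroxylated Gb3 to baseline, retest at a lower dose before extending the date.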